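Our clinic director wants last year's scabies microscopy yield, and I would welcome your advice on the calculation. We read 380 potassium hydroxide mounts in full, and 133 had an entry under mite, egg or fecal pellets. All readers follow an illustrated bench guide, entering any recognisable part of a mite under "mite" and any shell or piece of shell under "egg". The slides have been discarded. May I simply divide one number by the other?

Yes, you may. A three-heading record undercounts when readers accept only whole mites and unbroken eggs, so that parts cut by the blade and shells left after hatching get passed over as debris. Your readers enter that material under mite or egg, which means those slides are already among your positives.

Go ahead with the ordinary calculation. Check that each slide appears once, and that a slide with several findings contributes only one positive. Then divide 133 by 380, which gives 35%. Report both counts alongside the percentage, and quote the bench guide's definitions so that anyone comparing clinics can see what qualified. The figure needs no adjustment, and you have no need to reread the discarded slides for this purpose.

Tell the director that this is the share of scrapings that were positive on microscopy. The share of patients who actually had scabies may differ, because some people may have been sampled more than once and a scraping can miss an infestation. A negative slide therefore does not rule out the diagnosis.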